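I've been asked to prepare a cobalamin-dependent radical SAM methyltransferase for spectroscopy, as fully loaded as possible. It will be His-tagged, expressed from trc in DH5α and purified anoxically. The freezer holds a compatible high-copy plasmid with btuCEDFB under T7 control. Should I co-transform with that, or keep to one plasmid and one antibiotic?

My instinct says one plasmid, since this host has no T7 polymerase. But that treats a system as completely inactive without anyone having measured it. Taking away an activator usually leaves a trickle, and a trickle can be enough if the product acts over and over. Yeast carrying a potent enzyme can grow poorly even with its promoter repressed by glucose, probably because a few molecules get made anyway.

Here the trickle would be background transcription from many plasmids, and the product a transporter importing B12 all night. By leaving it out I could be settling for emptier protein.

For reductive dehalogenases, trc in DH5α is the stock system to start with, able to beat BL21(DE3) substantially even on native uptake, and this helper can roughly double cobalt loading and activity there. Leaky transcription is only the probable explanation, and my enzyme is from another family, so I can't count on the gain. I'll co-transform, with a small empty-vector culture alongside. Both get 1 µM hydroxocobalamin at OD600 0.4–0.6. I'll measure cobalt per purified enzyme, and scale up with the helper if it comes out ahead.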